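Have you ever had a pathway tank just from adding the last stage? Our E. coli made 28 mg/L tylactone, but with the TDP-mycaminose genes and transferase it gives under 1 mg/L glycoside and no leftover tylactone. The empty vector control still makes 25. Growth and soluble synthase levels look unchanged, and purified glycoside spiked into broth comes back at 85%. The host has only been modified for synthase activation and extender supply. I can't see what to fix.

My best bet is sugar supply, even with no leftover tylactone. Adding sugar genes can suppress aglycone output itself, so complete conversion can hide a shortage. In moles, you're making under 3% of your control.

First delete rmlC, wecDE and vioAB where present, keeping rmlAB. They drain TDP-4-keto-6-deoxyglucose, mycaminose's precursor. Tenfold gains are possible, but why output falls is unclear and mycaminose may respond less, so compare titres with the parent in triplicate. Then try extra sugar gene copies.

Meanwhile, run full-scan LC-MS on early and late broth and pellet extracts, and feed about 20 mg/L tylactone to cells carrying only the sugar genes and transferase.

1. If new glycosides appear, suspect the wrong sugar. Look for tylactone plus 146, 162 or 187 Da, against 173 for mycaminose. Products 14 or 28 Da below the target call for more TylM1 methyltransferase. Check that the isomerase Tyl1a and activator TylM3 are expressed too.

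2. If the correct product sits in the pellet or peaks early, it is being retained or modified, which a broth spike can miss. Extract whole culture or harvest earlier, and confirm any loss by incubating glycoside with live cells.

3. If fed tylactone survives or converts cleanly, the complete strain probably makes little aglycone. Continue with the deletions, and check its plasmids and propionate consumption. Weaker sugar gene expression may lower titre further.

If it stays unclear, omit just the transferase, since restored tylactone would point to consumption. Your fallback is to make tylactone in one strain and glycosylate it in a second.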